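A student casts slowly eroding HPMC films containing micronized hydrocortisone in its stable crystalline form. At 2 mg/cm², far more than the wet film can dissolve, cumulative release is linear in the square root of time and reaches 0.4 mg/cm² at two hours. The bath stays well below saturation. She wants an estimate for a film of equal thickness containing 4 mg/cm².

Higher loading can lower released mass when amorphous nanoparticles supersaturate a persistent gel and, presumably, precipitate. Stable crystals dissolve only up to saturation, so the ordinary derivation applies.

Let A be drug content per volume, S its solubility in the gel, and D its diffusivity. Across a depleted layer of depth h, released mass per area Q obeys dQ/dt = DS/h. Since A greatly exceeds S, Q ≈ Ah. Integrating gives Q ≈ √(2DASt). Doubling the loading therefore predicts 0.4 × √2, or about 0.57 mg/cm², at two hours.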